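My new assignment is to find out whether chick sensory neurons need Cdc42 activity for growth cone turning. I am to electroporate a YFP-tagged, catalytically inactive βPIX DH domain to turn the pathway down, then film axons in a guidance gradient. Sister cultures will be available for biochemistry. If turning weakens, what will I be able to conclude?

I can't assume the pathway goes down. In PC12 cells this overexpressed fragment increases active Cdc42, likely by drawing inhibitory myosin II away from endogenous exchange factors. That increase isn't established in primary neurons, and reports from different labs are mixed. I'll therefore electroporate YFP alone alongside it, lyse simultaneously, and compare the active fraction of Cdc42. For myosin association, I could capture native βPIX with an antibody against a non-DH region and compare myosin IIB per captured βPIX. I'll interpret the movies according to whichever direction Cdc42 activity reproducibly takes.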